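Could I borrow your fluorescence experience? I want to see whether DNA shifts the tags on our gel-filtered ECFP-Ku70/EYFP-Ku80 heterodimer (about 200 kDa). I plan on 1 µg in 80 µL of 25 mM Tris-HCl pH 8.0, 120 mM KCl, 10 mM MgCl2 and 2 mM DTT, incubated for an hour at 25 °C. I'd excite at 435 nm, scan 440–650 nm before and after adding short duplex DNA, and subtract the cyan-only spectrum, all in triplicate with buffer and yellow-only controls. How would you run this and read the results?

I'd start by reading this as energy transfer within each heterodimer. Exciting at 435 nm gives cyan emission near 475 nm, and transfer adds yellow near 527 nm. If DNA brings the tags closer or aligns them more favourably, cyan falls and yellow rises.

Could tags on different heterodimers be responsible instead? One microgram at 200 kDa is 5 pmol, so you have about 60 nM in 80 µL. That puts molecules roughly 300 nm apart, whereas transfer needs less than about 10 nm. They diffuse only around a nanometre during the donor's few nanoseconds of excitation, so collisions contribute essentially nothing. Aggregation would have to involve a fair share of the protein, which is unlikely for gel-filtered Ku this dilute, with salt and DTT present. The tags' weak tendency to dimerise needs roughly a thousand times your concentration. DNA can gather several Ku molecules if it's long enough, but a short duplex of about 18–20 bp, added in excess, will carry essentially one.

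I'd scan after the hour's incubation, add a small volume of that duplex to around 300 nM, and rescan once the signal is steady. Give a parallel sample the same volume of buffer to account for dilution and bleaching. Subtract the buffer background, then the cyan-only spectrum scaled to the 475 nm peak, then the direct yellow excitation measured with your matched yellow-only control. Divide the remaining 527 nm signal by the sample's cyan peak and compare that ratio across triplicates.

You can read the result as transfer within the heterodimer. A reproducible rise means DNA brings the tags closer or into better alignment, and a fall means the reverse. No change means no detectable movement of the tags, although Ku may still have bound the DNA.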